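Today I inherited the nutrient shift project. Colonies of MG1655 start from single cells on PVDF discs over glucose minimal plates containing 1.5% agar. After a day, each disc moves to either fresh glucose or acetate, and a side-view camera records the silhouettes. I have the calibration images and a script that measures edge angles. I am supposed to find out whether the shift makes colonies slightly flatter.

A silhouette will mislead me unless the colony looks alike from every side. I cannot count on stiff agar for that, because cells remain mobile on the disc and build irregular colonies before I even transfer them. I will knock out the flagellin gene, fliC, and use that strain in both arms. The adhesins can stay, since repeatable shapes do not require their removal. How much scatter this removes is unquantified, so I will first photograph both strains at 24 hours, rotating the dishes to see whether the profiles match.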